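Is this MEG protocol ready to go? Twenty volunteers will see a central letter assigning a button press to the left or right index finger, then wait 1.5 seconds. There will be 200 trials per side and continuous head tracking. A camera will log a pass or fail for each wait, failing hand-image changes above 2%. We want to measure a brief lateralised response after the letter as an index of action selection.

Look at what you are keeping from the camera: a continuous quantity reduced to a verdict. A pass tells you that the quantity was small. It leaves open whether its direction or timing depended on condition, and a small, repeatable difference emerges from averaging just as your intended signal does.

Some volunteers may lightly settle the assigned finger on its button. The command and the touch would both engage mainly the opposite hemisphere, so you could report them as selection. With only verdicts saved, you would have no way to go back and find out.

In monkeys, trials passing 1–2% video limits can contain movements that reveal the instructed hand, and these may be behind some transient post-cue tuning. That is a correlational finding from another species, so for MEG it is grounds for a check.

Change the protocol to save continuous position and luminance for each hand, referenced before the letter. For every volunteer separately, take the passed trials and try to classify the instruction from motion, using cross-validated linear discriminant analysis over the letter and waiting periods. Compare with shuffled labels, and inspect the hands individually, since only one may move. Add forearm electromyography for presses that the camera cannot see. Interpret the brief response as selection only if it holds up in volunteers whose hands don't disclose the instruction.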